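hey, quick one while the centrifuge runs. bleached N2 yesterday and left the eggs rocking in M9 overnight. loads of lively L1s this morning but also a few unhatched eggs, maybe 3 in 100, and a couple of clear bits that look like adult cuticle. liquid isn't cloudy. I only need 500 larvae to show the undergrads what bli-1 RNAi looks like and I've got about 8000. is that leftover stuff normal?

Yes, that's normal. A few percent of eggs usually fail to hatch after bleaching, and scraps of adult cuticle often survive. Lively L1s in clear liquid mean the prep is good, and there's no need to clean it up.

Mix the tube, count a few 10 µl drops, and plate your 500 today at about 50 to 100 per 6 cm plate, including an empty-vector plate for comparison. They settle quickly, so remix between plates.

The blisters show in adults, so plan the demo for about three to four days after plating at 20°C.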